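**Claiming that one local cell type dominates**

A microbiologist would naturally assume that deleting the enzyme supplying a surface sugar protects E. coli from an antibacterial protein that needs that sugar. Yet such cells can leak potassium almost normally when treated, possibly because a little receptor remains. The sugar then looks dispensable.

Movement researchers likewise ask volunteers to stop aiming on occasional reaches, so as to measure unconscious learning alone. Some aiming probably continues, and unconscious learning gets credit for an improvement it never made. In both cases, something declared absent seems to persist, and its effect is attributed elsewhere.

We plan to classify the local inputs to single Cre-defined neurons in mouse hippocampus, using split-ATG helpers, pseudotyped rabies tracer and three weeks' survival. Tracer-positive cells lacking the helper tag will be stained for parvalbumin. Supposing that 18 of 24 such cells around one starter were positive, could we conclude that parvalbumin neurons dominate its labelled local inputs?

Not yet, for this reading also treats a disabled component as absent, when a trace may be enough to act. The helper in Cre-negative cells corresponds to the sugar mutant and the instructed volunteer. Despite the split ATG, it probably makes enough TVA receptor to admit properly pseudotyped tracer, without visible tag. Direct entry is then credited to synapses. This background stays near the injection and can rival one starter's inputs, so it could manufacture your majority.

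1. Prepare several no-Cre mice with matching batches, doses, coordinates, sampling and three-week survival.
2. Count their local cells and confirm that distant regions are clean. Subtract their mean from local totals only.
3. Assign the highest control count entirely to the favoured type. If it were 12, the share would become (18 − 12)/(24 − 12), or just half.
4. Report raw, control and corrected values, and claim dominance only if it survives that subtraction.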